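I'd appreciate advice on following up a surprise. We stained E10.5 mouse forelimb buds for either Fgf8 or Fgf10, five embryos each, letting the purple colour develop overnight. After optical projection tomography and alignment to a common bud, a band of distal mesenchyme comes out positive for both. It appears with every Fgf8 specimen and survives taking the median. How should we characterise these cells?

First test whether those cells exist, because the band is probably misplaced ridge signal. Heavy precipitate hides the ridge's autofluorescence and deprives the alignment of its landmarks. The signal then spreads inward onto the Fgf10 domain. All five specimens share this problem, so the median preserves it.

Start with the unwarped Fgf8 scans, then section a stained bud. If colour stays in the ectoderm, the band is an artefact.

For a better map, repeat Fgf8 using a peroxidase-linked antibody and fluorescent tyramide, without glutaraldehyde. Shorten Fgf10 development until the anatomy channel has no holes. Fit each warp to the anatomy, including the now visible ridge, before applying it to the signal.

The band may well narrow, though support for that improvement is limited, so compare both detections at one stage. Expect some overlap to remain, since warping cannot cleanly divide adjoining layers. These two genes normally occupy separate tissues, which makes the remaining depth a useful error estimate for other pairs. Claim coexpression only if direct evidence, such as double-labelled sections, supports it.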